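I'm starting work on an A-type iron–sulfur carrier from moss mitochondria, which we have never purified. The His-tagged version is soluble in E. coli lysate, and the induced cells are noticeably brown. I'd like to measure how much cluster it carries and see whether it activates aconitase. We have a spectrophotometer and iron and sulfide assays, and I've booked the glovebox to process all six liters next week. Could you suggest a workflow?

Don't commit all six liters to the glovebox. Even close relatives behave differently: mouse ISCA2 purifies well there, while His-tagged ISCA1 can precipitate despite keeping a transferable cluster in air. That evidence is limited and labs disagree, so let a pilot decide for your protein.

1. Induce overnight at 20 °C and halve one pellet. Process one half in air and the other anaerobically, both cold and in identical buffers.
2. As a starting recipe, sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin at 144,000 × g for 90 minutes.
3. Give the supernatant 45 minutes with DNase I and 10 mM MgCl₂, then clarify it.
4. Bind to Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF. Elute with 200 mM imidazole.
5. Compare UV-visible spectra, keeping the anaerobic cuvette sealed. This is the key decision, because air can leave a protein loaded with a different cluster, or with one on different cysteines. If the spectra differ, use the glovebox even if it yields less. Resolve doubtful cases by Mössbauer or resonance Raman spectroscopy.
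6. Measure iron and sulfide per monomer. Assuming one [2Fe–2S] per dimer, the smaller number is the occupancy. If the spectra matched, pick the route that maximizes moles of soluble monomer × occupancy / 2.
7. Should only the aerobic half survive, arrange whole-cell Mössbauer measurements on induced and uninduced ⁵⁷Fe-labeled cultures. These identify the form in E. coli, which may differ from that in moss.
8. Run a portion over Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT. Make sure the cluster withstands this and a freeze–thaw before scaling up.
9. Whichever route wins, test transfer inside the glovebox. Provide at least four irons per apo-aconitase, plus DTT to supply electrons for cluster fusion. Use chemically reconstituted aconitase as your activity reference.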